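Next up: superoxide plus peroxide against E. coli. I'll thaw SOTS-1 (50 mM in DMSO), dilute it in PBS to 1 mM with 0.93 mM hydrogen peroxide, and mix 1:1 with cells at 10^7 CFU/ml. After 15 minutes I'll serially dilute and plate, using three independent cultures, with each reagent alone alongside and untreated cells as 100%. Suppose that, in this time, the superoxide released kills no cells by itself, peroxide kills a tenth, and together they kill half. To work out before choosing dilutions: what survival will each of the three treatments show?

Dilution plating as a measure of killing was built around bacteria like yours. It relies on cells dispersing singly, survivors growing readily on agar, and the treatment effectively stopping on dilution. E. coli in PBS meets the first two conditions well. The third deserves a thought, because SOTS-1 releases superoxide slowly, with a half-life of over an hour at 37 °C, so most will still be intact at 15 minutes. However, your exposure concentrations are 0.5 mM SOTS-1 and 0.465 mM peroxide, and a thousandfold dilution brings both to about 0.5 micromolar before they disperse into the agar. That is far too little to add appreciable killing, provided you dilute promptly.

The stock also brings DMSO with it. Going from 50 mM to 1 mM gives 2%, and mixing with cells halves that to 1%. E. coli tolerates this easily for 15 minutes, and rapid killing would take many times more. Solvent toxicity therefore shouldn't pull down either SOTS-1 group. DMSO can scavenge hydroxyl radicals, so it is sensible to match it at 1% across the tubes, but any protection would tend to understate the combined effect, and your supposed killing already describes these mixtures.

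You should see about 100% survival with SOTS-1 alone, 90% with peroxide alone and 50% with both, compared with the 90% expected if they acted independently. After mixing, untreated cells will be at 5 × 10^6 CFU/ml, so the three treatments will give about 5 × 10^6, 4.5 × 10^6 and 2.5 × 10^6 CFU/ml. The same dilution will serve for all of them: 50 µl of the thousandfold dilution should yield roughly 250, 225 and 125 colonies. Plate 100 µl of the ten-thousandfold dilution as a backup, expecting about 50, 45 and 25. The peroxide-only loss may be hard to distinguish from counting noise, but the halving should be clear.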